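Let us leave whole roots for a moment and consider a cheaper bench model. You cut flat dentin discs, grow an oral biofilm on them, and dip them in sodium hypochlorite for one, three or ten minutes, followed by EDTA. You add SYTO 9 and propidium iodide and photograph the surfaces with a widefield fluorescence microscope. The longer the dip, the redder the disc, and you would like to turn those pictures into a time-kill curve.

But what exactly is turning red? Hypochlorite attacks collagen, EDTA adds to the erosion, and the dentin itself can then take up stain. Your camera adds that glow to the dead cells, so red over total may exaggerate killing. Saline-dipped discs cannot reveal this, because they are undamaged. Support for the effect is limited, so test it: give sterile discs each dip and photograph them at the same exposure. Never clean your discs with hypochlorite beforehand, either. If you cannot tell glowing matrix from cells, build your curve from colony counts.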